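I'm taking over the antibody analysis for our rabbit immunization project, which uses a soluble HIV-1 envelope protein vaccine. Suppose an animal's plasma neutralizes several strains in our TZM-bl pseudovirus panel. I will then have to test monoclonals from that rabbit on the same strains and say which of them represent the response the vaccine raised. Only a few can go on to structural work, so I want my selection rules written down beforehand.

The rule that matters most is that I discard no clone for missing IC50s until I have seen why they are missing. An antibody can act on a virus and still top out below half inhibition. If it does so on most strains, an IC50 table makes it look irrelevant to the plasma.

The human antibody CAP248-2B behaves this way, and its values at 20% inhibition follow its donor's plasma titres. Other lineages have low plateaus as well, for reasons that remain unknown. Whether a vaccinated rabbit's clone will follow its plasma is something I have to measure.

First, I'll list the strains with a plasma ID50 beyond 1:100. For those lacking a monoclonal IC50, I'll overlay replicate curves on those of an irrelevant rabbit antibody at the same doses.

Second, I'll sort the shapes. No separation from the control means resistant. An unfinished rise means repeating with more antibody. A level line above the control means diluting further to look for the rise. A dose-dependent climb that stops between 20% and 50%, distinctly above the control, means IC50 is missing activity. That shape tells me nothing about what the plasma targets.

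Third, given such plateaus, I'll read absolute IC20 for every strain, taking the concentration at which infection falls to 80% of the virus-only wells after background subtraction. I'll also record maximum inhibition, IC50 and IC80. Clones that approach complete inhibition can stay on IC50.

Fourth, I'll test the threshold itself. Any strain on which the irrelevant antibody reaches 20% gives an unreliable call. Weakly neutralizing controls should not suddenly look broad.

Finally, I'll check whether clone and plasma hit the same strains, and run Spearman's correlation on IC20 against reciprocal ID50. Low concentrations should accompany high titres. A clone with good overlap and a strong negative correlation goes to structural work, and I'll reserve plasma for mapping responses to other sites.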